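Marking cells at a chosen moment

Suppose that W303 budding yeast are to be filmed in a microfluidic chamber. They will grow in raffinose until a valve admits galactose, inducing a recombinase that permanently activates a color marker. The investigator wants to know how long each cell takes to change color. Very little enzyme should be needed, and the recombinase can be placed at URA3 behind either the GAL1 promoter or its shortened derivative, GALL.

The usual choice is GALL, on the reasoning that a weak promoter must also be quiet before induction. That reasoning fails in raffinose. Although GALL gives about one-fiftieth of the induced output of full-length GAL1, it leaks more. Recombinase made before the valve opens can commit a cell to changing color, producing a response that seems to be fast but actually began beforehand.

Routine checks conceal this difference. Both promoters are tight in glucose, and a rapidly degraded reporter fails to reveal the leak even in raffinose. The recombined marker, however, outlasts the enzyme and passes to every descendant.

The experiment should be set up as follows.

1. Integrate the recombinase behind full-length GAL1, and verify that only one copy is present.
2. Keep the strain on glucose, transferring it to raffinose only to prepare for filming.
3. Count the cells that are already marked at the end of raffinose growth. Dim fluorescence from a promoter reporter cannot rule out rare recombination.
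4. Leave one chamber in raffinose throughout, and count its marked cells at the last time point.
5. If either count is too high, try shortening the raffinose period first. The next thing to try is a second control acting on the enzyme itself.
6. When interpreting response times, remember that they include the promoter's lag, which is longer for GAL1.

Any other promoter under consideration should be tested as a verified single copy driving a fluorescent protein with no degron. Measure its steady signal in the chamber's pre-induction medium, subtract that of reporter-free cells in the same medium, and divide by the corrected signal from GAL1 driving that protein after overnight induction in log phase.

Should strong induction harm the cells, try a briefer galactose pulse or a destabilized enzyme first. The strain to build is the one with single-copy, full-length GAL1.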